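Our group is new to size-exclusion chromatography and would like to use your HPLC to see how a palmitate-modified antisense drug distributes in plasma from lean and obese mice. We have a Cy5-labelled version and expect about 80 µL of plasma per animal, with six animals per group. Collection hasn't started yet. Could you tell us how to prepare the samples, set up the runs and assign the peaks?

I'd run each mouse separately on a Superose 6 Increase 10/300 column with fluorescence detection, which separates VLDL, LDL, HDL and the albumin region. Your 80 µL is enough for two runs. Start with a pilot on spare plasma, and confirm column and Cy5 detector availability when booking.

- Collect into EDTA after the same four to six hour fast in both groups. Avoid heparin, which competes with oligo binding. Spin at 2,000 g for 10 minutes at 4 °C, and remix any fat layer into the separated plasma. Keep it refrigerated and run within two or three days, since freezing can alter lipoproteins.

- Spike 35 µL with drug to about 1 µM, or your expected exposure, adding under 5% of the volume. Incubate for 30 minutes at 37 °C in the dark, timed to each injection. Plasma from dosed mice needs no spike.

- Inject 25 µL into filtered PBS at 0.5 mL/min, within the column's pressure limit. Record 280 nm and fluorescence at about 645 nm excitation and 670 nm emission, and collect 0.5 mL fractions. Allow an hour per run, alternating lean and obese samples over two days.

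- Expect VLDL near the void at roughly 8 mL, followed by LDL, HDL and albumin. Locate them using fraction cholesterol and purified mouse albumin. HDL and albumin overlap, so blot those fractions for apoA-I and albumin. Label the drug peak at 60 to 80 kDa "albumin-sized", since a phosphorothioate backbone also binds proteins of similar size, such as histidine-rich glycoprotein. If you need to name the carrier, use selective depletion and add-back on spare pooled plasma.

- Run unspiked plasma, drug alone, drug with albumin and, ideally, the Cy5 oligo without palmitate. Competition with unlabelled drug checks for shared sites, while an unlabelled run read by LC-MS or hybridization best tests whether Cy5 changes distribution.

Report each peak as a percentage of total fluorescence, alongside recovery and each animal's cholesterol and triglycerides. Binding can change Cy5 brightness, so check key fractions in detergent. Weak complexes also dissociate during the run, so the free peak is not the true unbound fraction. If drug sticks to the column, condition it with a few pooled plasma injections.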